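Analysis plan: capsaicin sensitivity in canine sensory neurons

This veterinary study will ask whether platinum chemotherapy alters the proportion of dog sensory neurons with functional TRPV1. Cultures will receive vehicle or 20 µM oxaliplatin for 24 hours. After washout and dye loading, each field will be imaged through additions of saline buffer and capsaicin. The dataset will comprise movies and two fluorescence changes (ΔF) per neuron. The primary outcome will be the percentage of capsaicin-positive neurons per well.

Rationale. This regimen produces real buffer-evoked calcium signals in one human iPSC-derived nociceptor line under one pipetting protocol. Such signals inflate the conventional threshold, the buffer mean plus three standard deviations, so that any weaker agonist responses score as negative. We will check whether canine neurons behave likewise.

Calibration. With imaging settings locked, and before any treatment comparison, we will set one ceiling above vehicle-well buffer noise and below clear capsaicin responses.

Inspection. We will plot conventional thresholds by group within each plate and review movies of the largest buffer signals. Wells with technical noise will retain their higher threshold, and the acquisition fault will be corrected.

Scoring. In all other wells, a neuron will be positive when its capsaicin ΔF exceeds the smaller of the conventional threshold and the ceiling. The percentage with buffer ΔF above the ceiling will be a separate outcome.

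Sensitivity. The number of true responders that capping restores has not been established. We will therefore recount uncapped and at several ceilings, including and excluding buffer responders. We will claim a treatment effect only if it persists across ceilings and after that exclusion.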